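When does collecting more stop helping? Bacterial genomes assembled from short, unpaired reads often lack transfer RNA genes, because these sit in repeats that break the assembly. Extra sequencing leaves the same holes, whereas longer reads can span them.

In probe-based single-cell RNA assays, one probe may report hundreds of times less than another for the same gene, possibly because it binds poorly. Measuring more cells preserves that imbalance. Each method keeps resampling an already distorted collection.

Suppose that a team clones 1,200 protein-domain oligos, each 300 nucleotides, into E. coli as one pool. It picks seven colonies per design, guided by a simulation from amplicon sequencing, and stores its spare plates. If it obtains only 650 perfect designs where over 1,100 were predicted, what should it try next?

Here, too, a recovery step separates the starting mixture from the sample. Cloning corresponds to assembly or probing, and further colonies to further reads or cells. Designs depleted on the way will stay elusive, so doubling the pick could double the bill for little gain.

For reasons not yet established, cloning can severely skew a balanced pool of equal-length oligos. The simulation was therefore a best case. The team should scrape spare plates carrying many more colonies than it picked, keeping others back, and sequence the plasmids with minimal amplification. A new forecast from those frequencies should show which missing designs remain within reach. It should pick for those in batches, stop when a new design costs more than remaking it, and resynthesize the rest as a smaller pool.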